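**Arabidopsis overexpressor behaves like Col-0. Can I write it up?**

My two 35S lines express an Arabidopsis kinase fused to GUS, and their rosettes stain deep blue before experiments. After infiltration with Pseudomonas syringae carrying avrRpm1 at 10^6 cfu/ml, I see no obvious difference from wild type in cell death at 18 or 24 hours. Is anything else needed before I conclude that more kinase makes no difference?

**Best answer**

Most people would stain another healthy rosette and call the lines confirmed. That can overestimate or underestimate what infected cells contain, because 35S output can sink, hold or rise within a day. Col-0 might also induce its own kinase gene and close the transcript gap.

Instead, split infiltrated leaves between cell death and expression assays at 18 and 24 hours. Do this for both lines and Col-0, with untreated plants and time-matched mocks. Measure kinase RNA and protein, covering native and fusion forms, against references that infection leaves unchanged.

At each time, infected line over mock line gives retention. Infected line over infected Col-0 gives overexpression, and your conclusion depends on that number. Without excess protein, your negative result is inconclusive.

If you stain, rate midvein, secondary veins and mesophyll from 0 to 4 and compare within tissues. Confirm fluorometrically, since deep blue can conceal a drop.

The case for declining expression is slim, and why labs see different things is unknown, so test your fusion before blaming it.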